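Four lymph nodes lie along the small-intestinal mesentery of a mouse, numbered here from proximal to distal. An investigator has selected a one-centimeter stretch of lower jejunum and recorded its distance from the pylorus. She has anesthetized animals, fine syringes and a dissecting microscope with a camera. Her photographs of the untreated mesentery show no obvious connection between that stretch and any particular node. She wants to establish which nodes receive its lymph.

Start with what makes a node change color. Tracer occupies some region of the wall, enters the lymphatics there and travels downstream. Let D be the set of nodes draining the chosen stretch, and S the set seen to stain. We want S = D, which imposes two conditions.

First, enough tracer must enter the lymphatics while we watch. Otherwise S is empty, whatever D may be. India ink and graphite fail here, forming local deposits without visible drainage.

Second, the tracer must not spread beyond the stretch and its own drainage route. Otherwise S can include nodes outside D. Evans blue and Chicago blue at 2% fail here, spreading along gut, lymphatics and nodes.

Black Chinese calligraphy ink satisfies both conditions, remaining local and arriving within seconds. This cannot be deduced from its carbon content, which India ink shares. It is a qualitative observation on one brand of each ink, with no tested explanation, and smaller doses of blue dye might also work.

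The procedure follows from these conditions.

1. Since formulation matters, pilot the calligraphy ink as supplied in the ileum. The AMI brand is known to work. Require a compact spot and a darkened vessel and node within a minute.
2. Since transit is fast, expose the nodes and begin recording beforehand.
3. Since the source must be small and within the wall, inject 10 µl into the chosen stretch through a horizontal 29G needle, bevel up. A subserosal pocket confirms placement outside the lumen.
4. Read S by following each dark vessel, and photograph at one minute. For lower jejunum, expect S = {3, 4}.
5. If S is empty despite good pockets, suspect the first condition and change the ink.
6. Test S = D independently by injecting fluorescent antigen at that site in separate mice. Flow cytometry of individual nodes at 24 hours should find labeled dendritic cells only within S.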